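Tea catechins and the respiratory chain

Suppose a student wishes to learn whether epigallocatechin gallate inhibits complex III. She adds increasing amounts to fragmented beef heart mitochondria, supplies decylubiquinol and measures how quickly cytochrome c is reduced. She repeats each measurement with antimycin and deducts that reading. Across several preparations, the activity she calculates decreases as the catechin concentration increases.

A difference can shrink from either side. In arbitrary units, 80 − 8 gives 72, but both 56 − 8 and 80 − 32 give 48. The first change supports inhibition. The second suggests that the redox-active catechin is transferring electrons nonspecifically. Such chemistry competes with the enzyme for substrates, so equally dosed blanks need not cancel it.

She should therefore plot total, antimycin-insensitive and subtracted rates together in absolute units, and determine which departed from vehicle, using confidence intervals across preparations. Conclusions about catalysis also require an independent measurement, such as oxygen consumption.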